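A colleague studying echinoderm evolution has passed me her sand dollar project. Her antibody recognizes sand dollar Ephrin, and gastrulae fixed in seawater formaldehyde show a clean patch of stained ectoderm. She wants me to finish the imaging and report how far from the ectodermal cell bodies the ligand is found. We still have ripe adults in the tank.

A quick report of "cell bodies only" could understate the reach by up to 15 µm or so. In purple urchins and perhaps their relatives, Ephrin signal lies mostly on basal projections called cytonemes, which routine formaldehyde and methanol lose without spoiling tissue staining. I will fix fresh, well-drained embryos for 20 minutes, trying 4% formaldehyde in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8) to stabilize the cytoskeleton. The evidence covers just one species, so I will compare both fixatives with phalloidin, then check any threads for Ephrin.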